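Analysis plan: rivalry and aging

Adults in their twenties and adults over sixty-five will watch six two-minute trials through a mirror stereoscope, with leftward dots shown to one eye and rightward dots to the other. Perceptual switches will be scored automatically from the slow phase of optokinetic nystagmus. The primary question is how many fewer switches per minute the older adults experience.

Automatic scoring can overcount slow alternators and undercount fast ones despite correlating strongly with reports, probably narrowing the age gap. Support for this is limited, so we will check it in both age groups by adding key-press trials, verified against physically reversing dots.

Regressing scored rate on reference rate will give the hit fraction h (slope) and false alarm rate f (intercept). If these match across ages, our estimate will be the raw gap divided by h. Otherwise, bias could run either way, and each group will be corrected as (rate − f)/h. Raw values will also be reported.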